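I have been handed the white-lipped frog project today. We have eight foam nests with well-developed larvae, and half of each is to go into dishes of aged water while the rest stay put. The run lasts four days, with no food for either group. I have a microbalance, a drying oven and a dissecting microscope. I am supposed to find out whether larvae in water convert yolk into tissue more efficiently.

The natural first move would be to weigh both groups on day four and credit any difference to yolk. But that assumes my dishes contain nothing to swallow. Larvae in clean-looking water can have full guts and feces within two days, while those in foam are still packed with yolk. I could dismiss this if their mouths and guts stayed nonfunctional throughout, which is unlikely at this stage.

First, I will sample every clutch at the split, then take both groups at matched ages. Visible yolk could be gone by day two, so I want samples at 6, 12, 24 and 36 hours as well as later ones.

Next comes the part that matters most. I will photograph every larva from below under the microscope, opening opaque bellies after euthanasia. Yolk, foreign gut contents and feces each get their own score, with nest siblings as my reference.

Those scores will tell me when ingestion starts, and my conversion claims must stop before then. If that leaves too little time, I will try rinsing larvae, filtering the water and changing dishes often, then inspect the guts again.

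For each clutch and treatment, I will divide dry tissue gain by dry yolk loss, keeping swallowed material out of both. Yolk can sit within the gut coils, so this needs careful dissection. If ingestion supplies a fraction f of the gain, efficiency is multiplied by 1/(1 − f), so 20% would make me 25% too high. Emptying guts cannot rescue late samples, because digested food may already be tissue.

Finally, I will check whether any size advantage precedes the foreign material. If it only follows, or I cannot read the guts, I will report greater growth in water, with yolk use and incidental feeding both possible.

I should not overstate this. The evidence for ingestion is qualitative, from one species, and does not show that feeding causes extra growth. Nest larvae may also be spending energy making foam.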